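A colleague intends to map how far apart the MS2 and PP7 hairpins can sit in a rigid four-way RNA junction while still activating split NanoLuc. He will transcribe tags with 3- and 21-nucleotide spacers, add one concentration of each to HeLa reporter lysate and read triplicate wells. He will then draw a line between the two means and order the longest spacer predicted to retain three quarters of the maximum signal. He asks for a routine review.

Light in these wells arises when one RNA binds both coat proteins and holds their NanoLuc fragments so that they can join. On a rigid junction, that takes more than a short separation. The established MS2/PP7 scaffold is bright in lysate with 3 nucleotides, dark with 11 and partly active with 21. His two endpoints would both glow, and the line between them would pass straight over a dead design.

Helical phase probably accounts for the dip, with the halves facing apart at the middle length. However, changing hairpin stem lengths should also rotate the proteins and has little effect, and misfolding remains possible. Calculated angles are therefore no safe replacement for his line.

If he just needs a working tag, he should use the 69-nucleotide M-3-P, keeping MS2 ahead of the 3-nucleotide spacer and PP7. SmBiT belongs on the MS2 coat protein and LgBiT on the PP7 coat protein. If he wants a longer spacer, the plan needs these revisions:

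1. Titrate the RNA first. Too much lowers signal, so an arbitrary concentration may mislead.
2. Below that excess, measure matched amounts of the 3-, 5-, 7-, 11- and 21-nucleotide tags, plus the exact length he hopes to use.
3. Test both hairpin orders if his junction differs from the established one, since the known pattern may not carry over.
4. Add no-RNA and binding-defective negatives, with a flexible tag as the positive control.
5. Should only the flexible tag work, use it or redesign the junction. Should everything fail, check reporter and RNA amounts.

These measurements will identify working lengths without revealing why others fail. Longer flexible protein linkers are no shortcut, as they add little light and leave the best spacer unchanged.

He should drop the interpolation, accept a longer spacer only if it measures near the brightest and well above the negatives, and otherwise use the brightest.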